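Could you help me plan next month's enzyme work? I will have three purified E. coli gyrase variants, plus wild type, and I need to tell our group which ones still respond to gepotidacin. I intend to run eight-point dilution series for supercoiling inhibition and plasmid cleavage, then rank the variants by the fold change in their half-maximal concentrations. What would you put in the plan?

Add the height of each cleavage curve. With gepotidacin, resistant E. coli gyrase can keep normal half-maximal concentrations while its maximal cleavage collapses, so your ranking could pass it as sensitive. A midpoint does not tell you how much DNA breaks.

Titrate all four enzymes to saturation at equal enzyme concentrations. Measure nicked plasmid as a percentage of input, subtract each enzyme's drug-free value, and compare the resulting plateaus with wild type. Count a collapse as evidence for resistance, and tell your group a variant is sensitive only when it largely retains both potency and plateau.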